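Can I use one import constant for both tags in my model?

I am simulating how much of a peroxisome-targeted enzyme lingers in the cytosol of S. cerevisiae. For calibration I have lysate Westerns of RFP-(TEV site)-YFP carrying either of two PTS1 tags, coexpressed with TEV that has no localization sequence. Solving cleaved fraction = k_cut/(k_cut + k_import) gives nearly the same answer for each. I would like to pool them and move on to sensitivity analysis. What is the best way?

Hold off on pooling, because those Westerns leave the relative constants undetermined. Your equation stops all cleavage at the moment of entry. Peroxisomes can import assembled complexes, however, so substrate-bound TEV probably gets in and finishes the job there. That would bias both constants downward and push them together, potentially erasing a difference of around tenfold.

Recalibrate from the distribution of RFP. Once separated from the PTS1 it cannot be targeted, so its compartment tells you whether entry or cleavage happened first.

With reporter expression matched, titrate TEV and collect confocal images at a level where both strains have measurable cytosolic and punctate RFP. Verify that omitting TEV gives punctate RFP. Segment on YFP and compute B, the peroxisome-to-cytosol ratio of background-subtracted mean RFP. Then use f = Bv/(Bv + 1 − v), with fractional peroxisome volume v near 0.0085. Under your competing-rates model, k_import/k_cut is approximately f/(1 − f). Fit each tag separately and include v in the sensitivity analysis.

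Protease entry is still an inference. You can check your own system by seeing whether the blot's cleaved fraction substantially exceeds 1 − f, which would suggest cutting after import.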